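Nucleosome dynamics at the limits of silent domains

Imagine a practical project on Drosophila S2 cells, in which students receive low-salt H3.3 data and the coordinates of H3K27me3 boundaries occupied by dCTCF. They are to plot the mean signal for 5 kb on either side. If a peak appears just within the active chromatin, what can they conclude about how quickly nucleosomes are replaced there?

The peak demonstrates H3.3 enrichment, but it does not demonstrate fast replacement. At these S2 boundaries, average metabolic labeling of new histones falls below neighboring levels at the very position of the peak. This contrasts with GAGA factor sites, where both measurements rise. To study replacement, plot S2 labeling over the same window together with nucleosome density. Because the position is nucleosome-depleted, low labeling does not prove slow turnover per nucleosome. Students should report three separate observations, covering H3.3 enrichment, labeling and density.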